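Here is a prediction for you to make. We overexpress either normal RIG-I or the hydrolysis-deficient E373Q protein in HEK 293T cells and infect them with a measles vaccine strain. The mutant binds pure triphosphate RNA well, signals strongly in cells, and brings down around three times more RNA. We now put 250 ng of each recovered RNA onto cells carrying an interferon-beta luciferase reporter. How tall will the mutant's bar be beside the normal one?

Many of you said a third as tall. Draw it close to the baseline instead. You assumed that the mutant keeps everything it used to catch and collects host RNA on top. But the supply of protein is limited, and a molecule that cannot let go of a ribosome is unavailable for anything else. Hydrolysis is what normally frees it.

My two clues do not rescue your answer. Pure triphosphate RNA comes with no competitors, and the strong signaling reflects a response to host RNA that the reporter cells' normal RIG-I ignores.

To test this, titrate the normal preparation, subtract a control pulldown, and express the mutant's potency per nanogram as a fraction, A. Call its relative RNA yield per recovered protein Y. Your model says that A times Y equals one. Expect far less, and give only an upper bound if the bar is at background.

I cannot promise an exact fold difference, and competition is only the likely explanation. Check it by measuring viral RNA before and after the pulldown.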